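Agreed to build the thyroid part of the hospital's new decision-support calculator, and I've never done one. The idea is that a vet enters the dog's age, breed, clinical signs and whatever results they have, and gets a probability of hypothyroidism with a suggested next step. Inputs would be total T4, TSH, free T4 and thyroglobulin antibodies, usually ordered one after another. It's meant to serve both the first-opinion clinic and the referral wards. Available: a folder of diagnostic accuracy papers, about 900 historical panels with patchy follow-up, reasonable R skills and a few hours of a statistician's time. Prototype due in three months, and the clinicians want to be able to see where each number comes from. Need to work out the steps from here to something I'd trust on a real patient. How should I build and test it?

I'd build a simple Bayesian calculator in Shiny that displays a starting probability, each likelihood ratio and its source. Use the papers to build it and your panels to test it.

1. In the first fortnight, agree with clinicians what counts as confirmed hypothyroidism and which probabilities mean stop, test further or treat.
2. Extract accuracy data by assay, favouring studies of clinically suspected dogs, since healthy controls flatter tests.
3. Set separate starting probabilities for clinic and wards, adjusted modestly for age, breed and signs.
4. In month two, derive likelihood ratios for banded T4 and TSH combinations. Total and free T4 are correlated, so when free T4 follows a low total, use figures from dogs with low total T4. Pooled figures overstate its specificity there. In sick euthyroid dogs with low totals, dialysis free T4 may be normal in anything from under half to nearly all. This is unsettled, so ask for your laboratory's figures and show a range meanwhile. Treat antibodies as supporting evidence only.
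5. Add warnings or withhold estimates for severe illness, sighthounds, levothyroxine, steroids, phenobarbital and sulphonamides. For low results during acute illness, suggest retesting two to four weeks after discharge.
6. Have two clinicians classify historical cases from follow-up, blind to the calculator. Keep uncertain cases and analyse them both ways, since dropping them inflates accuracy.
7. In month three, check calibration and wrong treatment recommendations in each setting. Spend your statistician's hours here and on step four.

Before trusting it, run it silently on consecutive new patients with proper follow-up, which will take you beyond the prototype deadline. If calibration is poor, adjust the starting probabilities first, or fall back on low, intermediate and high categories.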